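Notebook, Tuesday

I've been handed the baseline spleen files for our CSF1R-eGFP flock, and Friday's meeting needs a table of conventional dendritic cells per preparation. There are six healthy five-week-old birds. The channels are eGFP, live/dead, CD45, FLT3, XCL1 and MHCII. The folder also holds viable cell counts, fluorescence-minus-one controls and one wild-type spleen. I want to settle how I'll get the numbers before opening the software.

My first instinct is to grab the green cells, since cDCs express CSF1R. But that assumes the transgene follows the protein faithfully, and it doesn't. Around a fifth of splenic cDCs are eGFP-negative or faint with undiminished surface CSF1R. I'd get a tidy plot and a table that was too low throughout. Tightening onto bright green would cost even more, as macrophages outshine cDCs. So eGFP has to wait until the cells are counted.

I'll begin with a roomy leukocyte scatter gate and remove doublets. Next I'll drop dead cells, which can take up XCL1 without any XCR1, and write down the live singlet count. Then I'll keep the CD45-positive cells.

Every one of those, green or otherwise, goes onto FLT3 against XCL1. I want the FLT3-high XCR1-positive island. The control missing XCL1 tells me where XCR1 positivity starts, and I'll run the FLT3 line along the underside of the bright island. Taking everything FLT3-positive would pull in weakly stained macrophage-like cells and other things. Almost all the FLT3-high cells ought to bind XCL1, which gives me a staining check.

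Each table entry is then island events divided by live singlet events, times the viable cells recovered from that same preparation.

After that I can open an eGFP histogram of the island and place the marker using the wild-type spleen. I expect a small dark or dim portion, and it stays in my total. If it's absent, I'll hunt for an old eGFP parent gate or an acquisition threshold. Both portions should be MHCII-high, though that alone won't rule out macrophage-like cells. Next time I'd add MRC1L-B, CD3 and Bu-1, which should all be negative.

Could I just scale up a green-only count? No, the one-fifth figure has thin support and our birds might differ. I'll give each bird's measured percentage its own column.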